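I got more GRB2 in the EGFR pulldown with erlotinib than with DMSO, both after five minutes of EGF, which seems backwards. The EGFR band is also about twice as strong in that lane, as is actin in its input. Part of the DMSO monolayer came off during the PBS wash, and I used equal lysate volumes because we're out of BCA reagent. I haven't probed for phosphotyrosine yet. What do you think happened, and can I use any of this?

Most likely you put about half as much DMSO lysate into the IP because those cells washed off. That fits both the actin and EGFR differences.

Divide GRB2 by EGFR in each IP lane using an unsaturated exposure. Erlotinib should lower that ratio substantially, so a similar or higher value means loading isn't the whole explanation. Then probe the inputs for EGFR pY1068, or reprobe the IP for phosphotyrosine. Strong signal in both suggests failed inhibition, while little in either suggests failed stimulation or dephosphorylation after lysis.

Keep this run for troubleshooting only. Repeat with serum-starved cells, 1 µM erlotinib for an hour, fresh vanadate, and no-EGF and IgG controls. Poly-lysine coating and gentle washing will help retain cells, and until the BCA arrives you can match lysates on a quick Coomassie gel.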